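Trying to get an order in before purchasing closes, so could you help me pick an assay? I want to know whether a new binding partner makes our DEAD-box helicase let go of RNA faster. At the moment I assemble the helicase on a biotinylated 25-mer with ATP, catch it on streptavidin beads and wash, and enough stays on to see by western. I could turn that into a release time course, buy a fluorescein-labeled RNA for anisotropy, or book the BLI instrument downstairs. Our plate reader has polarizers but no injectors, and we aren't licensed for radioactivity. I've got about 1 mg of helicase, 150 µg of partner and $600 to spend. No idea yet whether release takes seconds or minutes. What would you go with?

I'd buy the fluorescein-labeled RNA and measure dissociation by anisotropy. It gives you a whole curve from one small well, which conserves your partner. Order the same 25-mer with a 3′ fluorescein, HPLC purified, plus unlabeled RNA as a chase. Both should fit within $600 at small scale. Since your complex survives washing, I'd bet release is slow enough for hand mixing, although rebinding on beads can exaggerate stability.

First titrate helicase against 10 nM RNA in your current buffer with 2 mM MgATP and 0.01% Tween-20, using 20 µL in black, low-binding 384-well plates. Choose a concentration giving about 80% binding. Then add unlabeled RNA at 20 times the helicase concentration or more, with partner or its storage buffer, and read a few wells every five seconds. Start with 1 µM partner, keeping it above the helicase, then titrate. For a 50 kDa partner, that's only 1 µg per well. Fit exponential decays and compare rate constants.

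Check that doubling the chase leaves the rate unchanged, and that premixing it with labeled RNA prevents binding. Include partner with labeled RNA alone to catch direct binding, and check that RNA on a denaturing gel afterward, because contaminating RNase looks just like faster release.

Without injectors you'll miss the first 10 to 20 seconds. If release is over by then, run both conditions colder or take the same reagents to a stopped-flow instrument.

Your beads are the fallback if the anisotropy change is too small, provided release takes minutes and you include the chase. BLI would use your existing RNA, but sensors cost money, standard wells need about 200 µL of partner solution, and partner binding adds signal that can mask release.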